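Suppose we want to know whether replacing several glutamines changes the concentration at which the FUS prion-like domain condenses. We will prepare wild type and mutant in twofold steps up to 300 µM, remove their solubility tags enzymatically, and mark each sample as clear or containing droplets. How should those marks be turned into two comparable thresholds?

A solution of freshly cleaved FUS prion-like domain can remain clear for about 10 hours even at a concentration that eventually yields droplets. The barrier to nucleation is the likely cause, but the procedure follows from the delay itself.

Let L(c) be the lag at concentration c. A sample viewed at time t shows droplets only if c exceeds the threshold and L(c) ≤ t. A clear sample can fail either condition, so it does not establish that c is too low.

What we measure is thus C(t), the lowest tested concentration that has condensed by time t. As slower samples turn, C(t) falls, which makes it an apparent threshold. It follows that t must be long enough to cover the lag, equal for both proteins, and stated with the result. The reasoning also requires c to stay fixed, so evaporation must be prevented.

We therefore seal each chamber directly after adding protease, confirm digestion in a separate aliquot, incubate at 20°C, and report C(12 hours) for wild type and mutant.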